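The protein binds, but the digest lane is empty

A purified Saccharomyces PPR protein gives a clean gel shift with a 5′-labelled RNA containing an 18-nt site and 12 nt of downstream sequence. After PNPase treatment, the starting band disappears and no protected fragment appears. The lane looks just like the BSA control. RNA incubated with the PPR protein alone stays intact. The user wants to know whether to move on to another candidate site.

**Likely cause:** The downstream sequence may be producing a false negative. PNPase loads there and can continue through the site, presumably stripping off the protein. Lengthening the flank is unlikely to help.

**Remedy:** Keep the candidate and move the RNA's end to 0–1 nt past the site, with a 3′ hydroxyl. If the native motif has a longer form, use all of it. Repeat the digest and quantify undigested, full-length RNA against the protein-only lane. Success now means that some of the original band persists, with no change in size.

**Verification:** The new RNA must still be degraded in the BSA reaction. Protection should increase with protein concentration and should not extend to a similar nonbinding RNA. If the lane remains empty, repeat the gel shift with the redesigned substrate.

**If you need a footprint:** Try yeast Dis3 on a separate substrate with about 9 nt of 5′ flank and 12 nt of 3′ flank.

**Caution:** This explanation rests on little evidence, and findings elsewhere are mixed. Test it by digesting the old and new RNAs side by side.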